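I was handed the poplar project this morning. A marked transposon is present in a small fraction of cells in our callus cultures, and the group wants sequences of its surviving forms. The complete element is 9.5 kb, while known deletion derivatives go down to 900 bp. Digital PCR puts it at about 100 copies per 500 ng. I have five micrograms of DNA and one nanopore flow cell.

My first impulse is to separate sizes, since (1.9/1.5)^40 predicts roughly 10,000 times more short product. But I made up those gains, and they ignore what happens when PCR is cleaned and restarted. Long products can persist, probably helped by fresh reagents and fewer primer artifacts. That experience comes from proviruses in human DNA, so I will pilot one poplar reaction before completing six.

I will pre-amplify 500 ng in 50 µl with LongAmp Taq and outer primers for six cycles, then clean with 1.0× beads. Two cycles with nested primers will put unique molecular identifiers (UMIs) and universal tails on both ends. That cleanup takes 0.9× beads in a buffer favoring fragments above 1.5–2 kb.

The next part is the one I must not shortcut. All tagged product goes into ten cycles with universal primers, extending for ten minutes at 65°C. I clean with 1.0× beads, elute in 30 µl, and put 10 µl into fresh mix, until I have done four rounds.

I expect bands throughout the range, remembering that brightness reflects mass. For ligation, fmol ≈ 1,515 × ng / mean length in bp.

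My read filter must admit the 900 bp forms. I will group by UMI pair, reject chimeric pairings, and aim for about 15 reads per group. Because pre-amplification gives each original several UMIs, I will merge sequences of similar size above 99.5% identity. Only recurrence in separate reactions will count as evidence of multiple copies.

Spare DNA goes into a small limiting-dilution set for comparison with my deduplicated lengths. I will fractionate only if long forms really are missing.

The group should expect around ten recovered copies per reaction. Nearly identical elements will collapse together, and primer mismatches will hide others. Even matching length distributions will not prove unbiased abundance, because deduplication conceals read imbalance and limiting dilution also loses long templates.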